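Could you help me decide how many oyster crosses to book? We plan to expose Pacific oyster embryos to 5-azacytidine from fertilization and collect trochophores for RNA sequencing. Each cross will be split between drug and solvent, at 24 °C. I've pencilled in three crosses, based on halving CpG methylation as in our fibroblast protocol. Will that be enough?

Variation among oyster families is the familiar concern, but splitting each cross removes baseline differences from the comparison. What I'd question is the effect size, which you've imported from another organism. A drug may be weaker or more toxic in a new host, and any replicate count based on its old performance inherits the error.

If your fibroblast halving becomes a few percent in oysters, three crosses could miss it, while sick larvae still yield plenty of misleading expression changes.

A small loss in oysters is only a suspicion, but your drug can already derail their gastrulation, and cytidine analogs have an erratic record in invertebrate embryos. In the annelid Owenia, your drug disrupts development without measurable demethylation, and zebularine manages only about 4%. In the anemone Nematostella both are toxic, whereas GSK-3484862 lowers methylation about sixfold without visible harm.

Spend those three crosses on a pilot comparing your drug, zebularine at 10 to 100 µM, and 5 µM GSK-3484862, each with matched solvent. Measure methylation by shallow enzymatic methyl sequencing with conversion controls. For the mildest treatment that consistently lowers it and preserves the body plan, take the mean loss, d, and the standard deviation of paired differences, s. Book roughly 8(s/d)² + 2 crosses for 80% power to detect that loss.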